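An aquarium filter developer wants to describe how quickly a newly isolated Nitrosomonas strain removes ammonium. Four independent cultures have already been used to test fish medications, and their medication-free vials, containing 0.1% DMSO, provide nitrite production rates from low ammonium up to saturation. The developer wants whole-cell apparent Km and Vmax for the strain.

Most people would fit v = Vmax × S/(Km + S) to those vials and stop. However, 0.1% DMSO can depress both parameters by around a tenth to a third while sparing growth, apparently more in Nitrosospira multiformis than in Nitrosomonas europaea.

Suppose the solvent multiplies both by a factor f. At substrate concentration S, the observed rate becomes:

v = fVmax × S/(fKm + S).

This is still a hyperbola, so it fits well. At low S, it approaches (Vmax/Km) × S, and f cancels. At high S, it approaches fVmax. Detecting f therefore requires saturating curves, a solvent-free reference and separate comparisons of each parameter.

Accordingly, divide four washed cultures between plain medium and 0.1% DMSO at matched pH and temperature. Because the effect is multiplicative, take the natural log of each culture's DMSO-to-plain ratios. Each 95% interval is exp(mean ± 3.18 × SD/√4). Accept the old vials only if both intervals fit within your tolerance, and report the solvent-free constants.

Evidence is inconsistent and covers just two bacterial species, so f must be measured for this isolate.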